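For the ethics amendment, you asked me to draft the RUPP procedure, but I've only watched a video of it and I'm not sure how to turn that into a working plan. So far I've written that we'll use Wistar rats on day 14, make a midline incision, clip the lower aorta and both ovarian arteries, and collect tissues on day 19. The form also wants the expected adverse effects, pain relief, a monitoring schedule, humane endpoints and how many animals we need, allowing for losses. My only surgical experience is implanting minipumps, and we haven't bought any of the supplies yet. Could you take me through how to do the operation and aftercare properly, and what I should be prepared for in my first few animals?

Your outline is right, but add cadaver practice and supervised first surgeries, since freeing the aorta is much harder than implanting minipumps. Buy silver clips, feeler gauges, fine forceps, retractors and sutures, and arrange magnification and warming.

- Give buprenorphine (0.05 mg/kg subcutaneously) beforehand, maintain on about 2% isoflurane, and infiltrate bupivacaine (up to 2 mg/kg).
- Open the midline aseptically, keeping the uterus under warm, wet gauze. Gently separate the aorta from the vena cava just above the bifurcation and apply a 0.203 mm clip.
- Place a 0.100 mm clip on each ovarian supply to the uterus, between the ovary and first fetus. Shams get the same dissection without clips.
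- Close in two layers, give 5 mL warm saline subcutaneously and check foot colour. Repeat buprenorphine every 8 to 12 hours for two days.
- Monitor continuously until awake, again that evening, then twice daily, recording weight, pain, wound, gait and vaginal bleeding.
- List pain, weight loss, resorption, haemorrhage, wound breakdown and hindlimb weakness or paralysis as adverse effects. Describe the flow restriction as severe, since the standard clip nearly occludes the aorta at first. Euthanise for paralysis, persistently cold feet, heavy bleeding, seizures, uncontrolled pain or 15% weight loss.

Calculate numbers from your main outcome. Detecting a 20 mmHg difference with an SD of 13 needs about eight per group, so request twelve RUPP dams, ten shams and four for training. That allows for lost litters and for paralysis in up to about one in ten clipped dams.

Expect early operations to be slow, with some lost litters. The main surgical danger is tearing the vena cava, so keep swabs ready for gentle pressure.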